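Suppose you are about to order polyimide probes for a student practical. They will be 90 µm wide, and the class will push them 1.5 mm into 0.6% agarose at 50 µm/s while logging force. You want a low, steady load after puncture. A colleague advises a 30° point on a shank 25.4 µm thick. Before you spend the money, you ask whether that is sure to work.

Consider first what you get with a flat end. It opens a conical crack, the tip lags well behind the stage, and force climbs to something like ten times that on a sharp point. Your students will say that more shaft is rubbing, but this probe has less shaft in the gel. It is probably squashing the gel ahead, though friction or adhesion that increases with contact pressure may bear much of the load.

So does the advice work? For your conditions, yes. A tip like that cuts a straight crack at almost level force. You can use anything from 15° to 45° at 25.4 µm thickness, or 20° from 12.7 to 50.8 µm, remembering that thinner shanks buckle more readily. Stay away from 60° at 25.4 µm and 20° at 76.2 µm, which can crack the gel either way.

That yes does not stretch to brain, other materials or greater depths. Over 6 mm in agar, even a sharp probe's force can grow about fivefold. Nor do all laboratories see the same thing, so rehearse on the classroom rig.

First, drive the probe in and out several times, in fresh gel, at the depth and speed the class will use. Next, do it on camera with DiI, at 2 mg/mL in ethanol, which colors the crack in seconds. Believe the pictures only if the forces agree with your undyed runs. If you see cones, go sharper or thinner. If you see straight cracks, keep the tip. Finally, if the probe needs a real tug to come out, or force climbs with no cone, try a lubricant and film again.

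Why film again? The lubricant might alter the crack. Remember also that a picture cannot say what bears the load, and an easy exit cannot rule out friction on entry.

Order the 30° probes, and book an afternoon for the rehearsal.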